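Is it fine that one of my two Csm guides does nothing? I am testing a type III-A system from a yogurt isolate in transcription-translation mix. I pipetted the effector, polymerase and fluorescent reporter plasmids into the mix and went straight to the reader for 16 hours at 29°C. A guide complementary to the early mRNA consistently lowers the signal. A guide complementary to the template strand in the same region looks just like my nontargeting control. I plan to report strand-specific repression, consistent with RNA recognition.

Best answer: Yes, report it that way. Missing Csm repression is particularly suspect when the complex was expressed for hours before the reporter went in. Although that schedule benefits Cascade, it can make functional Csm look dead. Your plasmids all started together, so that explanation does not apply, and your mRNA-directed guide shows that the complex works under these conditions.

The template-strand guide has the same sense as the mRNA and cannot pair with it. Leaving fluorescence unchanged is exactly what it should do if the complex recognizes RNA.

Finish with the standard analysis. Subtract the mix-only blank from every endpoint, then divide each guide's value by the corrected nontargeting value. Use three independent experiments and Welch's t-test, and show the template-strand ratio beside the targeting ratio. You have no reason to change the timing.

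Keep your phrase "consistent with RNA recognition." Binding a transcript can trigger both RNA cleavage and DNA cleavage by Cas10, and a dimmer well cannot tell you which was responsible.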